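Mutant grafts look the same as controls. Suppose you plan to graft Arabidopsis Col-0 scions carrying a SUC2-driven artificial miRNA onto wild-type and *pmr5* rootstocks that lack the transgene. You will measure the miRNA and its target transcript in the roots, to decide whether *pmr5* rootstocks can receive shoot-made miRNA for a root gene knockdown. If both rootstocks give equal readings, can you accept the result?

A healthy-looking SUC2 readout can mislead when the question concerns movement between leaf cells. There, *pmr5* keeps visible, reduced vein halos even though transport across the blade is substantially impaired, and an epidermal ATML1 reporter is the right tool.

Your question concerns delivery from shoot to root, and you are measuring it in the root itself. SUC2 suits that job because its companion-cell product enters the phloem and crosses grafts. Root movement is also normal in *pmr5*, so equal readings are expected. An ATML1-driven miRNA shows no detectable graft transmission and would give you nothing to measure. Follow the ordinary procedure.

1. Take all scions from one homozygous SUC2 line at the same age, so that both rootstock genotypes have the same source.
2. Graft them onto wild-type and *pmr5* rootstocks in parallel. Also graft non-transgenic scions onto each genotype to establish its unsilenced target level.
3. Grow the plants together. Exclude failed unions and plants with adventitious roots from the scion, since those roots carry the transgene.
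4. Harvest roots well below the junction at the same interval after grafting, keeping independent biological replicates separate.
5. Quantify the artificial miRNA against a stable small-RNA reference, and the target mRNA against stable reference transcripts.
6. For each rootstock genotype, divide the target level under reporter scions by the level under non-transgenic scions. Compare these fractions, and the miRNA levels, between genotypes.

If miRNA arrival and target reduction match within normal replicate variation, report that delivery and silencing are normal in *pmr5* roots. There is no fault to repair. Keep the SUC2 design and proceed with the root knockdown.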